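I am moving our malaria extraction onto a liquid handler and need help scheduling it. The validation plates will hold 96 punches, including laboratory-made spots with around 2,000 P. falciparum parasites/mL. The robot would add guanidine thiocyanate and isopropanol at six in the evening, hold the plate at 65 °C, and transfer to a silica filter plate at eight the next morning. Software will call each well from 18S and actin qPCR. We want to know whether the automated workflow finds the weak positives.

Your software's two signals come from the same well, but they reflect separate recoveries of plentiful human DNA and scarce parasite DNA. After a night at 65 °C in this buffer, actin improves while 18S at your density becomes undetectable. The software would label those wells valid negatives. The loss is known from laboratory-made spots of a single cultured strain, and you should expect it on the robot too, since the chemistry is the same.

Have the punches wait dry. Program the morning run to dispense 3 M guanidine thiocyanate with 16.7% isopropanol by volume, heat for one hour, and proceed directly to silica. Use two hours if you later add the long kelch13 assay. Verify the alcohol content, because a drop to 10% costs much of the parasite signal without noticeably affecting actin.

Evaporation of isopropanol is one unproven explanation for the overnight loss, so do not assume that a tighter seal solves it.

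Reserve wells on every plate for a weak positive spot and a blank, and make the software withhold all negative calls whenever that positive fails.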